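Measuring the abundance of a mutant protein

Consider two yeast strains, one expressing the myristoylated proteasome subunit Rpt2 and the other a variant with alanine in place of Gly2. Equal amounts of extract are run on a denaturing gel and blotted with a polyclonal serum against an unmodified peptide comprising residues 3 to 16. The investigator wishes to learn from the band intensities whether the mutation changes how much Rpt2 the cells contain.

Myristate can hide a neighboring epitope from an anti-peptide serum, even on a denaturing blot and even when the modified glycine lies outside the immunogen. The wild-type band may therefore be faint or missing although both strains contain equal amounts. How often sera behave this way is unknown, so each needs checking. Probe serial dilutions with the serum and with an antibody to a distant epitope. A strong wild-type band with only the distant antibody indicates masking. Use that antibody to compare abundance, since the serum may show only the unmodified minority.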